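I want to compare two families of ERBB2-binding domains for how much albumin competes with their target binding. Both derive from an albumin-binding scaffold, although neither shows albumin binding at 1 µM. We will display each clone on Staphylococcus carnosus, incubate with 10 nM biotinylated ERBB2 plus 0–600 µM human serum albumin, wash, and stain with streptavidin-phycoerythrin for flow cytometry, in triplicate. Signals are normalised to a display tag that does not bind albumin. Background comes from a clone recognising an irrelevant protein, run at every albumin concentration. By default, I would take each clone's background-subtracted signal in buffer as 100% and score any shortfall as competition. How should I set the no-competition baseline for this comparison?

Taking buffer as 100% assumes that, without competition, specific signal would be the same at every albumin concentration.

Competition itself remains plausible. A domain with an albumin dissociation constant of 100 µM would be only 1% occupied at 1 µM, but about 86% occupied at 600 µM in the absence of target.

Before reaching a cell, however, ERBB2 has other destinations. At 10 nM, roughly 1 µg/mL, an appreciable share can adsorb to the vessel. Albumin blocks surfaces and could leave more target in solution. At 600 µM, about 40 mg/mL, it could also favour binding through crowding, or reduce it by weakly associating with ERBB2. None of these effects requires albumin to bind the displayed domain.

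Later steps are less troubling. Washing removes most albumin and any free biotin before streptavidin arrives, the tag corrects for display level, and the irrelevant clone measures nonspecific staining. Neither control reports available ERBB2, though, because neither captures it specifically.

The resulting error could change the comparison. If albumin raised uncompeted binding to 150% of the buffer value, a clone reading 100% would have lost a third of its signal while being scored as unaffected. Nor need the effect cancel between families, since a nearly saturated binder responds much less to available target than a weak one does. The baseline must therefore come from a binder that senses ERBB2 similarly but has no albumin site.

Display an ERBB2 binder from a scaffold with no albumin-binding ancestry, such as an affibody, and run it at every albumin concentration. Choose one with occupancy at 10 nM similar to that of the test clones, using an affinity variant for each family if they differ substantially. After tag normalisation and background subtraction, express every clone relative to its own buffer value, then divide by the reference's corresponding ratio. The reference curve defines 100% at each albumin concentration, and the shortfall below it is scored as competition.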